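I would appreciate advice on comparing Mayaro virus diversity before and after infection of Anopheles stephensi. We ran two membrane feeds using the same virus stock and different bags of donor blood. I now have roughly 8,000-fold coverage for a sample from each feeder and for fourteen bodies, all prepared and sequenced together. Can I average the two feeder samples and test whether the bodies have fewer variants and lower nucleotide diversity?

Examine the feeders separately first. Either could contain false, rare G>U calls that raise diversity severalfold despite identical processing. Oxidation in blood is the suspected cause, on sparse evidence. For all twelve X>Y substitutions in genome orientation, divide Y counts at consensus X positions by their total coverage, then compare feeders with bodies. If the profiles match, proceed. If only feeders have excess scattered G>U, take an unaffected feeder or sequenced stock as your reference. Otherwise, when neither is available, drop G>U at the inflated frequencies from all samples and report both filtered and unfiltered results.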